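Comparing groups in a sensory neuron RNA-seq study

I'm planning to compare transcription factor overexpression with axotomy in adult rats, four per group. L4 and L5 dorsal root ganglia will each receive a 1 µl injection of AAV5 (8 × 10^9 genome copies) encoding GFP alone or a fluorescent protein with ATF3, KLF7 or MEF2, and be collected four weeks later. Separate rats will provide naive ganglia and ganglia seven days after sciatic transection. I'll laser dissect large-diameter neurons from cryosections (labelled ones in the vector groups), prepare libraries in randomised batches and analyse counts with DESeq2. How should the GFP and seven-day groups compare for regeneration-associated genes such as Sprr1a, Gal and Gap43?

Sciatic transection cuts the peripheral axons of most L4 and L5 neurons, and at seven days their regeneration programme is strongly active. Sprr1a and Gal rise from very low levels in large neurons, while Gap43 rises from a more appreciable baseline.

The injection could itself injure neurons, but to resemble axotomy it would have to leave a large share of the sampled cells in an injured state a month later. A careful 1 µl injection damages a small minority near the needle track, AAV5 provokes little inflammation, and four weeks allows most of the acute response to subside. Any residue is shared by the transcription factor groups, which are compared against GFP, and leaves ample room to detect induction.

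Expect the GFP group to sit close to naive ganglia, with at most modest increases in these genes. The seven-day group should be far higher, roughly tens of times or more for Sprr1a and Gal and a few times for Gap43, differences that four rats per group should readily resolve.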